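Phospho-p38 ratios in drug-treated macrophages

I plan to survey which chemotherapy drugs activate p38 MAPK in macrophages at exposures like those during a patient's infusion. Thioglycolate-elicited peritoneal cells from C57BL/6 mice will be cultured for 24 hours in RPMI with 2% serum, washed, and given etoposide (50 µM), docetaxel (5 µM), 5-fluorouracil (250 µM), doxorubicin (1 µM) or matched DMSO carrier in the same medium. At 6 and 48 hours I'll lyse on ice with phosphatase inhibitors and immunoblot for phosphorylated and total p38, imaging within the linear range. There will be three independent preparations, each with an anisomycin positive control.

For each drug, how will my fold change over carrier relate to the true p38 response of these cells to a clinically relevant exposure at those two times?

The phospho-to-total ratio corrects for loading, matched DMSO accounts for solvent and time in culture, and linear imaging keeps the fold changes proportional. Anisomycin shows that each preparation can respond.

Could a single docetaxel concentration of 5 µM be too low and hide a response? That would matter if patients' cells saw substantially more. However, plasma peaks during infusion are roughly 2–5 µM, with over 90% bound to protein. In 2% serum, more is free, so your cells will see at least the clinical free concentration, and far more than is needed to bind microtubules. Activation that required a higher dose would fall outside your question. The other three concentrations are also broadly in the range of clinical peaks.

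For all four drugs, your fold change should therefore track the true p38 response to an infusion-level concentration held for 6 or 48 hours, within blot and preparation variability. A reproducible rise means activation, and a ratio near one, including for docetaxel, means little or no activation at that time.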